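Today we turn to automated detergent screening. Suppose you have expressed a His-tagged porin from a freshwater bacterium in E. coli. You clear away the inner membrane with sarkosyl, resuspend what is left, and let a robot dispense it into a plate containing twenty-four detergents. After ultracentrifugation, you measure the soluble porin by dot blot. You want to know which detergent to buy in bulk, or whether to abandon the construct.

Notice that every well has the same history. Sarkosyl can leave a recombinant porin insoluble in a detergent that would have dissolved it from untouched membranes, even when sarkosyl causes no trouble in the source organism. A blank plate would therefore not establish misfolding, and another twenty-four detergents might tell you nothing more.

So make pretreatment a factor in your design. Divide the total membranes, expose only half to sarkosyl, and run both halves against the same panel, including 1% SB3-14 and 5% Elugent. Blot matched proportions of each supernatant, each pellet and the sarkosyl wash. If a detergent succeeds only on the untreated half, extract total membranes directly, and let nickel chromatography and gel filtration remove the inner membrane proteins. Assess folding once the protein is pure.

Before ordering your winner, try cleaving the tag in it. SB3-14 can inactivate TEV protease where Elugent permits cutting.

The evidence for this sarkosyl effect is narrow, and plenty of porins tolerate the treatment. If your treated wells show good recovery, keep it.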